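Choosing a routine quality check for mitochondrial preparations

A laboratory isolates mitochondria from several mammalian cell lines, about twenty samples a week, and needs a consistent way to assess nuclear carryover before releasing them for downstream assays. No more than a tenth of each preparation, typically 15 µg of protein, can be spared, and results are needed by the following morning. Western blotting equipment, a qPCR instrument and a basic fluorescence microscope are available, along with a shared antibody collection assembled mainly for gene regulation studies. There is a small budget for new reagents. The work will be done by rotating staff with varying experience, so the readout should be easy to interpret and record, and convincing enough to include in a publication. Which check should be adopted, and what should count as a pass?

Adopt a western blot for histone H3 and lamin B1, with TOM20 confirming mitochondrial loading. Buy these if necessary, because transcription factors in the shared collection, such as c-Jun, Jun-D, STAT3, CREB and p53, also occur in mitochondria in some cell lines and can make a clean preparation fail.

- Load 5 µg per preparation, leaving enough for a repeat.
- Include aliquoted whole nuclear lysate from the matching line at 1%, 2% and 5% of that load.
- Pass samples with clear TOM20 and both nuclear markers below the 2% standard, provided the 1% standard is visible. This is a working threshold, so validate it against the downstream assay.

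Record the values and archive unsaturated scans. For sequencing or other DNA work, use qPCR of a single-copy nuclear gene against mitochondrial DNA instead. DAPI is useful for troubleshooting but too subjective for release.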